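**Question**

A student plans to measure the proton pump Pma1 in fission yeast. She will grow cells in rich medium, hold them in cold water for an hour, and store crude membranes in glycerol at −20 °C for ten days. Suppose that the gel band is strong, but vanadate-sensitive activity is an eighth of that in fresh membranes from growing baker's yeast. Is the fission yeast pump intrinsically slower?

**Model answer**

The comparison sets stored material against fresh. Cold storage can disable a sensitive component without visibly removing it, so the stored side tends to look feebler. Similarly, frozen spores of a nematode parasite can fail in a marginal host, probably through weakening in storage, and the parasite's abilities are underrated.

Here the membranes take the place of the spores. A strong band shows only that protein is present, and handling losses could be mistaken for a species difference.

In baker's yeast, glucose starvation removes about 80% of Pma1 activity and frozen storage about 50%, despite glycerol. Combined, they can leave vanadate-sensitive activity that is all oligomycin-sensitive background. Fission yeast may behave similarly, which she can test by assaying one preparation before and after storage.

She should compare both species unstarved, on the day of preparation, subtracting activity sensitive to 40 µM oligomycin from activity sensitive to 400 µM vanadate.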